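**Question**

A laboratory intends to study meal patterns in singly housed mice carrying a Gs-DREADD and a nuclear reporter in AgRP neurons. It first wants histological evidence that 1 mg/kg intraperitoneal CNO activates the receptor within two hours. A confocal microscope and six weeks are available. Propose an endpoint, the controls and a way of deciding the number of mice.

**Model answer**

Histology will show a consequence of signalling, so we must ask what else that consequence requires. A marker with requirements of its own can be absent from cells that have truly responded. Kidney cells on a chip can die without releasing extra KIM-1, a standard injury marker, possibly because its shedding is suppressed. The customary neuronal marker, c-fos, needs transcription and translation, and its absence could wrongly condemn this receptor.

Which marker works has to be learned by experiment. Limited evidence in AgRP neurons shows that Gq yields c-fos, whereas Gs yields phosphorylated CREB (pCREB) without detectable c-fos, for reasons unknown.

The endpoint should therefore be the percentage of reporter cells containing pCREB, in fed mice early in the light phase. Controls are receptor mice given saline, reporter-only mice given CNO, and mice fasted for 20 hours to verify staining. Take the pCREB difference Δ and between-mouse standard deviation σ from a pilot. About 16(σ/Δ)² + 1 mice per group gives 80% power at two-sided α = 0.05.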